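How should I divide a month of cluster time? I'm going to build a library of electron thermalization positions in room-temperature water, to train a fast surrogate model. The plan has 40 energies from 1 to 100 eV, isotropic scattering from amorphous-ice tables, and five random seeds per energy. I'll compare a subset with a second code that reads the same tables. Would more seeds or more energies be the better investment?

Every run, including your cross-check, inherits one set of inputs from a phase you aren't simulating. Repetition shrinks random error, but an error common to all the runs survives averaging and makes them agree with each other.

The shared input to question is the ice elastic cross section. In the liquid it can give too little deflection, mainly below 20 eV, stretching distances by perhaps as much as fourfold. Why is unknown. Your surrogate would learn those distances faithfully, and the second code would appear to confirm them. Not every lab finds the same thing, so spend the first few days checking.

Set up liquid-derived elastic mean free paths with their companion angular distributions, as a constant correction to ice won't hold across your grid. Run a pilot below 2.5 eV against photoinjection distances. Run another at 8–14 eV against the radiolysis root-mean-square separation of about 7–8 nm, and repeat it with a full secondary spectrum. If your reference quotes a Gaussian spur width, multiply it by √3. Once both comparisons are satisfactory, use the pilots' scatter to set the number of seeds, and spend what remains on extra energies.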